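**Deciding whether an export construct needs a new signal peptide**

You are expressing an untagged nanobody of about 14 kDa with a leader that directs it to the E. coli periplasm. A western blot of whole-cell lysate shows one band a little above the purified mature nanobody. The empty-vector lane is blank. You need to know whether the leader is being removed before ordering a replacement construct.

**Possible causes.** An uncleaved leader adds mass, but lysate itself can make a small protein run high. Comparison with pure protein cannot separate these explanations.

**Action.** Use mature protein mixed into lysate as your reference, and include it from the first gel in future.

1. Grow empty-vector and expressing cells alike, and load equal cell equivalents.
2. Add mature, untagged nanobody to some empty-vector lysate before the sample buffer, aiming for the test band's intensity.
3. Run pure nanobody, this mixture, test lysate and plain empty-vector lysate side by side.

**Decision.** If the test band aligns with the mixture, its height gives no reason to replace the leader. If you remain unsure, add standard directly to the test lysate. One stronger band supports a lysate effect, while a persistent doublet suggests a real difference, such as incomplete cleavage.

**Limits.** This slowing is known for the fimbrial subunit CfaB in one gel system. Let repeated pure and spiked lanes show whether your nanobody shifts and what tolerance to allow.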